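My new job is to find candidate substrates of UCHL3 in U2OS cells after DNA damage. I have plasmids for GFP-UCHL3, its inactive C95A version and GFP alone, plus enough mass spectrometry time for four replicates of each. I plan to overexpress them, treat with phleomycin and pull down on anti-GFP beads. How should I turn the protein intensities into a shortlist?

My instinct is to demand more signal with C95A, since a dead enzyme ought to hold its substrates. That would cost me Ku80. In U2OS cells, overexpressed wild type pulls it down and C95A does not, yet UCHL3 deubiquitylates it in vitro. Whether it does so in cells is unsettled.

So I need two comparisons, wild type against GFP and C95A against GFP. I'll start each at twofold enrichment and a 5% false discovery rate, and accept a protein that passes either.

Retained ubiquitin might block the mutant's binding, or the substitution might alter a contact surface or local fold. Neither explanation is proven, and my rule suits both.

The list will only tell me about binding, since even UCHL3 fragments without a complete active site bind Ku80. For catalysis, I'll purify each favoured candidate from damaged cells on beads, wash in high salt, incubate equal halves with GST-UCHL3 or GST, and blot for ubiquitin loss.

Everything that wild type enriches over GFP goes on the shortlist, whatever C95A does.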